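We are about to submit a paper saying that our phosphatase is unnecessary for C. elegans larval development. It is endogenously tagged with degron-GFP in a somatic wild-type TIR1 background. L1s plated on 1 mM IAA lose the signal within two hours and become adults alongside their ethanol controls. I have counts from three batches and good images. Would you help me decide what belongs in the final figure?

The figure needs two more treatments, 4 mM K-NAA and 4 mM IAA, given separately. The second auxin is the main omission. A target can respond differently to the two, sometimes as sharply as arrest versus adulthood. Neither always wins, and fast signal loss does not identify the stronger one. The higher dose matters because some IAA phenotypes are missed at 1 mM. More batches of your present treatment would address neither gap.

Show K-NAA beside unsupplemented plates and IAA beside its solvent control, which is 1% ethanol for a 400 mM stock. Add a matching row for the TIR1-only parent. For each group, plot daily stage and percent arrest through day four from at least 100 synchronized larvae. Include adult gonads and GFP images of several tissues after at least two hours.

Reproducible arrest under either auxin, with healthy controls, reverses your conclusion. Normal development and verified depletion under both support "no requirement detected." Since the paper depends on this, confirm it with a null allele, as undetectable phosphatase might suffice.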